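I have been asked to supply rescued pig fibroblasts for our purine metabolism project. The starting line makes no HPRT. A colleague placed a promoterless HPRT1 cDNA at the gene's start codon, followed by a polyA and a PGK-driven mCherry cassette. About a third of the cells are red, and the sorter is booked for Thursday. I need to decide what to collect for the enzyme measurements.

Red tells me only that the donor is there, because mCherry has its own promoter. Such a cassette can leave the upstream cDNA silent despite the polyA. This varies by locus, so I must test ours. Before sorting, I will stain for HPRT against wild-type and unedited cells, then divide the background-corrected HPRT-positive fraction by the red fraction. A ratio near one supports sorting. If protein is missing despite correct integration, I will remove the internal promoter and rebuild as stopless cDNA, P2A, mCherry and polyA, so that one transcript makes both proteins.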